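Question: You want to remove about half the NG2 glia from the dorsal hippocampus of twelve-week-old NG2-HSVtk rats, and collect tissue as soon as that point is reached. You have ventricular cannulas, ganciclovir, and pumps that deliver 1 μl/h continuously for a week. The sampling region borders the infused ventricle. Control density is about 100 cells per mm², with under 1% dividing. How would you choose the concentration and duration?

Model answer: Poor drug penetration is the obvious concern, but the region lies beside the ventricle. The harder matter is that we are removing cells from a population that reacts to removal. If it reacts by dividing, and dividing cells are the ones being killed, the starting rate of division says little about the eventual rate of loss. The population can use itself up in trying to recover.

NG2 glia replace missing neighbours, and the pump keeps ganciclovir present as they do so. Each round of deaths probably recruits the next. A schedule calculated from the resting 1% would run far too long and overshoot the target of 50 cells per mm².

The speed has to be known from experience. At 10 mg/ml, or 240 μg daily, expect roughly 16 cells per mm² after one day, with wide variation, and fewer than one after two. These are losses of about 85% and over 99%. Diluting to 0.5 mg/ml delays the decline but can still leave almost none by day seven.

Other laboratories obtain mixed results, so I would establish the curve locally. I would pilot 10 mg/ml at 6, 12 and 24 hours, and 0.5 mg/ml at one, two and three days, alongside vehicle. I would count cells positive for both NG2 and Olig2, treating each hemisphere separately. I would then adopt the schedule that comes most consistently near half of control, and confirm the loss in every experimental rat.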